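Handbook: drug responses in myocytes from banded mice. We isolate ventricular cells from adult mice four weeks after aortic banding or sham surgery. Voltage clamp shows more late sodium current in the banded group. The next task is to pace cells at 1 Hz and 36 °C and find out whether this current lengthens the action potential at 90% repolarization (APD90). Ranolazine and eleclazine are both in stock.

1. Test the hypothesis with 10 µM eleclazine, because it is the more selective blocker. Expect shortening.
2. Treat sham cells too. Healthy myocytes also shorten, suggesting that basal late current delays repolarization.
3. Expect 30 µM ranolazine to prolong APD90 despite inhibiting late current. Its familiar off-target, IKr, is negligible in mice, so other currents are presumably responsible. Never make it your positive control for shortening.
4. Calculate 100 × (drug − baseline)/baseline per cell and compare with time-matched vehicle recordings, because these expectations rest on limited evidence.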